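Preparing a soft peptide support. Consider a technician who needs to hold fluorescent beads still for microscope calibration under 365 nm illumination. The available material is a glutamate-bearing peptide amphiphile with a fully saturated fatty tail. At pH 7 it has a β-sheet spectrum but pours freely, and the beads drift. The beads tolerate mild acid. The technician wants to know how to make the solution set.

The natural first move is to lower the pH until the sample gels, and here that is correct. Protonating the carboxylates reduces repulsion between fibers and lets them form a network.

Acidification calls for caution when an amphiphile carries a diacetylene that must later be photopolymerized. That reaction appears to need a specific packing, so a firm acid gel can yield less polymer than a neutral liquid. This amphiphile has a saturated tail, however, and the light serves only for imaging. There is no polymerization to protect, and gelation is itself the goal.

Disperse the beads in the neutral solution and divide it into portions. Add increasing amounts of glucono-δ-lactone, which hydrolyzes slowly and acidifies more evenly than drops of mineral acid. Leave the portions covered overnight, record their final pH, and invert the vials. If a rheometer is available, confirm that the storage modulus exceeds the loss modulus at small strain. Choose the mildest condition that stops the beads drifting and remains clear enough to image through.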